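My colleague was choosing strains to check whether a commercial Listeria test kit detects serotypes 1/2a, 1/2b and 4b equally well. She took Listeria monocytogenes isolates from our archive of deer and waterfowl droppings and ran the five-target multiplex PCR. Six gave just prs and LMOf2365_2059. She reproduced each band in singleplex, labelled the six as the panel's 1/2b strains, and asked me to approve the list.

I would hold the list, because the kit could be credited with detecting 1/2b on strains carrying other antigens. Her singleplex reactions confirm the marker content, which can change without the serotype changing. A 4b clone, ST782, gives these same two bands because it is missing LMOf2365_1900. So do some 1/2a strains in which lmo0737 has been lost and LMOf2365_2059 gained. Both turn up in surface water, and unfamiliar wildlife isolates deserve the same caution.

Since she has live cultures, she should have all six typed with the complete O and H antiserum panels. The O reactions distinguish 4b from 1/2b, while the H reactions distinguish 1/2a from 1/2b, so O typing alone would leave the job unfinished. She could instead sequence them and see which references of known serotype they join in a core-genome comparison, ignoring the software's PCR-serogroup call.

All six may well prove to be 1/2b. Until then, each label should read "PCR profile IIb, serotype unconfirmed." If the independent result disagrees with the gel, she should accept it and find a replacement strain.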